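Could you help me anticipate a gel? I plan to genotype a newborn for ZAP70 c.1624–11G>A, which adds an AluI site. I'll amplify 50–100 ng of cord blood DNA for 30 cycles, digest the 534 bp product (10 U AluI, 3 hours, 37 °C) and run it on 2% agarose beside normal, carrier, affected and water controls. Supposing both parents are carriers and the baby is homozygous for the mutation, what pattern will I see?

The G>A change creates an AluI site, so product from a mutant allele is cut at a position where normal product stays intact. A homozygous baby has that site on both copies. Ten units for three hours is ample for a typical PCR aliquot, and your affected control will show whether digestion went to completion.

Because this is cord blood and the mother is a carrier, I would consider whether her cells could contribute enough normal allele to make the baby look heterozygous. In a properly collected sample, maternal cells usually make up roughly 1% or less, and only half of her copies are normal. Both alleles amplify with the same primers at essentially the same efficiency, so 30 cycles will not enrich that trace. It would be far too faint to resemble a carrier's band and will most likely be invisible on agarose.

The exact fragment sizes depend on where your primers sit. If the new site is the only AluI site in the amplicon, the normal control will show one 534 bp band, and the carrier will show that band plus two smaller ones. Any other AluI sites will be cut in every sample. The water lane should have no product.

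The baby's lane will match the affected control, with the normal allele's diagnostic band absent and replaced by two smaller fragments, which add up to 534 bp if there are no other sites.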